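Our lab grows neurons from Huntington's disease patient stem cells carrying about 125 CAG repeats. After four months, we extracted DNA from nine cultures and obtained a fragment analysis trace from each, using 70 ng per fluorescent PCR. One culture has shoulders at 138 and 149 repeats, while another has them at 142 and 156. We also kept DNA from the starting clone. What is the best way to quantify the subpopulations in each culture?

Begin by finding out whether those shoulders return when you amplify the same extract again. Two reactions from one culture might differ as much as your two cultures do.

Although 70 ng is around 10,000 human genomes, the long products may descend from very few of them. With N copies, an amplifying fraction e and a shoulder share f, relative sampling noise is approximately 1/√(Nef). A shoulder founded by four molecules would fluctuate by about half. This explanation is tentative, and the limited direct evidence comes from mouse DNA, so measure the effect in your cells.

Start with around eight separate PCRs on each of two or three extracts. Inject one product repeatedly to see what the instrument alone contributes. Then amplify all nine extracts at least three to five times each, running every product separately. That range is only a first suggestion. Use n = (s/d)² to see whether you need more: a pilot standard deviation s of 1.5 repeats and a target standard error d of 0.5 would require nine reactions.

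Use the starting clone to establish the original length and the width of its stutter cluster. Scale every trace to unit area, then add Gaussians to the envelope, ignoring individual teeth, until they account for about 98% of it. Pair components across reactions within a window much narrower than the gap between shoulders.

For each culture, list every shoulder's mean position, height and area, their standard deviations, and how often it appeared. Mark any that are sporadic or absent from the mean trace. When most fail, present that mean trace and the expanded fraction instead.

Finally, triple the input for a few extracts, since chance shoulders should move or flatten. Amplify known mixtures of two repeat lengths to gauge how much the longer one is undercounted.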